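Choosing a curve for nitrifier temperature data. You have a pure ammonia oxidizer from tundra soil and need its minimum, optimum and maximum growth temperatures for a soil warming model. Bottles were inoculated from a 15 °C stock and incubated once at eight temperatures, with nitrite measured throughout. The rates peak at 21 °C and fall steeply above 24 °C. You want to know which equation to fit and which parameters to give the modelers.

Check first: Hold off fitting until you know that the warm rates last. A slow, cold-adapted oxidizer can start fastest at a temperature it cannot sustain. Any equation would then pass an inflated optimum and maximum to the model, possibly by several degrees.

Remedy: Take triplicates at 21 °C, its neighbors and the 15 °C control through at least three passages, keeping the dilution and the nitrite concentration at transfer constant. Include any temperature you intend to call the upper limit. One subculture is insufficient, because slowing can continue into the third passage.

For each bottle, take the exponential slope of ln(nitrite) against time and record final nitrite. Exclude temperatures where either keeps dropping relative to the control, and extend doubtful series. The fastest remaining temperature is the optimum. Fit only settled rates, and give the modelers short-lived activity as a separate result. Allow a year or more, since the cold bottles need many months.

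Limits: This behavior is documented in a single strain, so do not subtract a standard offset. If your rates hold, use your original peak.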